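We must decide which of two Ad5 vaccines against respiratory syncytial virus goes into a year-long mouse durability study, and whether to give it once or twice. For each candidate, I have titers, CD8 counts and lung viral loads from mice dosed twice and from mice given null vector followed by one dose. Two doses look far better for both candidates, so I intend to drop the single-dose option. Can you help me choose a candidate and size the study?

Keep the single-dose option for now, because you have only tested it in Ad5-immune mice. Earlier Ad5 usually weakens or wipes out antibody and CD8 responses to encoded antigens. Your gap is probably inflated, so you could discard an adequate regimen and underpower a later comparison.

First, run a short bridging experiment with concurrent, matched arms for each candidate: vaccine/vaccine (A), buffer/vaccine (B), null/vaccine (C) and buffer/buffer (D). Confirm exposure by anti-vector serology.

Next, calculate C − B on log values, with separate two-sided intervals for antibodies, CD8 cells and viral load. This shows how far your original comparison was displaced. Do it for both candidates, since findings vary among labs and antibodies occasionally increase, as with capsid fiber epitopes or, for reasons unknown, Friend virus antigens.

Finally, rank candidates by protection relative to D, and choose two doses only if A − B justifies it. Size the study from that contrast and its variability, allowing for uncertainty. Halving the expected difference roughly quadruples the mice required.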